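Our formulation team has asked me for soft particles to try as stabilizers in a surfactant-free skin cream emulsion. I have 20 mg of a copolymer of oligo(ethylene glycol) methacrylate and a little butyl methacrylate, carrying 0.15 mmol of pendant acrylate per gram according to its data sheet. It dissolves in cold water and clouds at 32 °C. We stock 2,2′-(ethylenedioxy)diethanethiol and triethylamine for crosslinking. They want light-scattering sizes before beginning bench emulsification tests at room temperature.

The easy route would be to stir everything into water and heat it. I might even get the right size. But the collapsing chains would probably leave much of the dithiol and amine outside, and the team could end up testing dissolved polymer at room temperature. Nor would I trust dithiol added later to find its way in. The decision that matters most is to have all three components in one tetrahydrofuran (THF) solution, so that they precipitate together.

1. I will confirm the acrylate content by NMR. The dithiol required is 0.5 × 0.020 g × 0.15 mmol/g, which is 1.5 µmol, or about 0.27 mg.
2. I will bring 120 mL of deionized water to 70 °C in the fume hood. The flask must be vented because THF boils at 66 °C. Formulation salts can wait, as they would make the particles form larger.
3. I will take up the polymer in 40 mL of THF, add 0.27 mL of dithiol at 1 mg/mL in THF, and add catalytic triethylamine last.
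4. Before the mixture has time to react, I will run it dropwise into the hot water under vigorous stirring.
5. I will hold it at 70 °C for two hours, expecting the THF to take about an hour to evaporate.
6. I will read size and scattering intensity while hot, at 15 °C and after warming again.

The cold reading decides the matter. Particles that swell and then recover are crosslinked. Near-background scattering sends me back to the acrylate assay and to different dithiol and catalyst amounts.

I am borrowing conditions known for just one related copolymer, and the trapping explanation has not been measured directly, so this batch is a first attempt. I will also request cryogenic electron microscopy, because what light scattering reports as one particle may be a cluster of smaller ones.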